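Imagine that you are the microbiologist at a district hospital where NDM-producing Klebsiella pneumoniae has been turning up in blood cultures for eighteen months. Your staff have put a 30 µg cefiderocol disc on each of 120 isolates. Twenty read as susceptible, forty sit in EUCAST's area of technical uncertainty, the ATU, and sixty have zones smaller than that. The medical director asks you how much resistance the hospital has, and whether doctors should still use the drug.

Most of you would retest the forty and call the sixty resistant. That can overstate resistance enormously, because most of those sixty could be susceptible by microdilution. The likely reasons are minimum inhibitory concentrations, or MICs, close to the breakpoint, differences among disc brands, and the agar, since iron governs this drug's uptake.

So treat all hundred as pending. With that many to confirm, make microdilution your primary test and include the other twenty.

Use iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated kit after checking EUCAST's product warnings. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. Take the first well with only faint haze or a button under 1 mm, or follow the kit's reading rules. Unless your current table differs, 2 mg/L or less is susceptible and anything above is resistant.

Now divide the susceptible count by 120 and state your method. Had you kept discs as a screen, you would add the clearly disc-susceptible isolates to those found susceptible on retesting. The disc-only figure is a provisional floor, so don't abandon the drug over it.

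Next, audit your discs by tabulating MIC categories above, within and below the ATU. Matching categories divided by all isolates should reach 90%, and you must say how you counted ATU results. False resistant calls divided by MIC-susceptible isolates, the major error rate, should not exceed 3%. Also calculate the very major error rate, which is false susceptible calls divided by MIC-resistant isolates. Trust small zones alone only if this audit supports it, and send some disagreements to a reference laboratory, because kits err too.

Finally, the evidence rests on few products and strains, without patient outcomes. Real resistance does occur, and no borrowed correction factor can tell you which patient has it.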